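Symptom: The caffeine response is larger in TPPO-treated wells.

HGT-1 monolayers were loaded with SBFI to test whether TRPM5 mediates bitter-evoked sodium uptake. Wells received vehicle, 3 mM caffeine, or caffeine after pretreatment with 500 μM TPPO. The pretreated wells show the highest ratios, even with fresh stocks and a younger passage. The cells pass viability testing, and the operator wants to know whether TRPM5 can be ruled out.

**Likely cause:** This much TPPO elevates the ratio on its own, approximately matching caffeine, so the combined response is about twofold. TRPM5 remains a candidate, and depleting it normally removes most of the caffeine signal.

**Check:** Add TPPO-only wells and a dilution series, since lower doses are not well characterized. Compare combination minus TPPO with caffeine minus vehicle, remembering that subtraction may not recover inhibition when the baseline moves.

**Remedy:** Let gene silencing decide the question.

1. Knock down TRPM5 and, separately, TRPM4. Include mock and non-targeting cultures, and measure transcripts by qPCR.
2. Run six vehicle and six caffeine wells per group, in at least four independent experiments.
3. Convert the 30-minute 340/380 ratios to responses using R(caffeine)/R(vehicle) − 1.
4. Report inhibition as 1 − response(knockdown)/response(control). A reduction that repeats supports involvement.
5. Verify that neither histamine nor caffeine in sodium-free buffer produces the rise.

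**Caution:** Changing blockers is unlikely to help. Nicotine reduces resting sodium, and 9-phenanthrol has spectral overlap with SBFI and does not rinse away completely.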